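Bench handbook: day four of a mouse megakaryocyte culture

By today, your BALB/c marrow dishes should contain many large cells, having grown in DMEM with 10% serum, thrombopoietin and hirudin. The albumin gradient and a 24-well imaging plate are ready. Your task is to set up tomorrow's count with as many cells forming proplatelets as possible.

1. Leave the cells in serum until enrichment, because maturation requires cycling.
2. After the gradient, wash gently and **resuspend immediately in warm DMEM without serum**. More cells form proplatelets than in growth medium, apparently because they arrest in G1.
3. Omit hirudin if you wish, since starved marrow cells respond without it.
4. At 24 hours, score the percentage of megakaryocytes bearing proplatelets.
5. Because other labs report mixed outcomes, check at least three independent preparations against serum controls, matching thrombopoietin and comparing viability and absolute counts.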